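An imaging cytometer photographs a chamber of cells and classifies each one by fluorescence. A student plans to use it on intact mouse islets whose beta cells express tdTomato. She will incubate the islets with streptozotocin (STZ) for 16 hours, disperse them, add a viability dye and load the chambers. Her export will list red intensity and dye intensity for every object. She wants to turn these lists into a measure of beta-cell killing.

Calculate survival separately for beta and non-beta cells at vehicle, 0.5, 1.0 and 1.5 mM STZ, counting dead cells in the denominator.

Suppose a sample starts with N cells, of which a fraction f are beta cells. If proportions b and n of the two types survive, the living counts are Nfb and N(1 − f)n. Dying cells lose tdTomato, so the remainder form one dead pool of unknown type.

Pool the culture supernatant with the dispersed islets and exclude debris, and the total stays near N. The living fractions are then fb and (1 − f)n. Dividing each by its vehicle value cancels the starting composition:

Relative survival = treated living percentage ÷ vehicle living percentage.

Check with counting beads that recovery is similar.

Reasoning from STZ uptake through GLUT2 amounts to assuming that n never changes. Expect that to hold near 1 mM, but expect nearly all cells of both types to die at 1.5 mM. These doses rest on limited evidence, so choose your own where beta survival falls and non-beta survival stays near one.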